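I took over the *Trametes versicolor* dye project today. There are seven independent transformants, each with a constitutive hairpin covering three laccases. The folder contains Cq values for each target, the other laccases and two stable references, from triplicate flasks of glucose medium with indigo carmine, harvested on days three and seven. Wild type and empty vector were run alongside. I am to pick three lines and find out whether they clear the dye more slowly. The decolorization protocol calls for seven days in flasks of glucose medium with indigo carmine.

What I need to establish first is whether every target was measured under the conditions in which I will score the phenotype. Knockdown from a construct like this can shift with the environment, and a gene that looks quiet in broth may come back, even above wild type, in a host or on a different substrate. If I were scoring decay of wood blocks, I would screen again in wood.

But the RNA came from the dye medium itself, early and late in the week that the assay covers. Nothing changes between screen and experiment, so I can choose from the data in the folder.

For each gene, I will subtract the mean reference Cq from its Cq, then subtract the corresponding wild-type value for that day. That gives ΔΔCq, and relative expression is 2^(−ΔΔCq) if efficiencies are near 100%. I will take the three lines with the best knockdown of each individual target and start the flasks. During the run I will recheck transcripts, assay laccase activity and see whether the lines agree.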